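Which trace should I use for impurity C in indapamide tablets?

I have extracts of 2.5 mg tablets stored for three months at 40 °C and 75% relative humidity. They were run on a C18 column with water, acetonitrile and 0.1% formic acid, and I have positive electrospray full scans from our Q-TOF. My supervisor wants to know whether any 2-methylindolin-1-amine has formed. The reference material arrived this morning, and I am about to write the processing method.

Most people would type in the calculated [M+H]⁺, 149.1073, and take a flat line to mean that nothing has formed. That risks a false negative. This amine is easily oxidised and can show up mostly two hydrogens lighter, well outside a narrow extraction window. Start with m/z 147.0917 as your primary trace and keep 149.1073 as support.

The lighter ion is [M+H−2H]⁺, obtained by subtracting 2.01565 from the unrounded protonated mass. Plot the two individually, using ±0.003 Da unless your mass accuracy calls for another width.

Next, make a fresh solution of your reference material and acquire it in full scan with the collision energy low. Add some to tablet extract and see which ion reliably gives the better signal-to-noise ratio. The preference for 147.0917 has a thin basis and the gain in sensitivity is unknown, so your own result takes priority. Close to the detection limit, a missing weak ion is no reason to reject a peak.

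You must then match retention time. Stored tablets may contain 2-methylindol-1-amine, whose ordinary protonated ion has the identical formula and also falls at 147.0917. No resolving power will distinguish them, so run both standards if possible. When the 147 and 149 traces rise and fall together at the impurity C retention time, oxidation probably occurred after the column. A separate 147 peak points to a different substance in the extract.

Before reporting, confirm that the ion ratio and response hold steady over your concentration range, with and without excipients, and throughout the sequence.

Finally, if you find no amine, check 145.0760 for further oxidation products such as 3-methylcinnoline. Also run negative mode for 4-chloro-3-sulfamoylbenzoic acid at 233.9633, the other half of the drug. Compare these products with the indapamide lost, because the amine may have formed and then reacted away.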